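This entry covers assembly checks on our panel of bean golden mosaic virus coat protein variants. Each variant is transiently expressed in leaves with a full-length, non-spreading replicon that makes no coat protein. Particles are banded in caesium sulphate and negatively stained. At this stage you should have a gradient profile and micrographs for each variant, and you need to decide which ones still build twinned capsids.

Passing any variant that bands normally and shows pairs can pass a completely defective protein. Full-length DNA also produces doubles, adjacent unfused shells with much the same density as geminates.

1. Process wild type identically in the same system, because it also gives doubles, and these appear to separate during handling.

2. Score junctions blind, using criteria set on wild type. This is the decisive step. Count a straight, full-width dividing line as geminate (G), two rounded outlines as a double (D), and one shell as single (I).

3. Log ambiguous particles separately and compare class averages with a known geminate, since visual scoring is unvalidated.

4. Report G/(G + D + I) and G/(G + D) to show both overall assembly and the share of pairs that are fused.

5. Cross-check with half-length DNA, where obtaining only singles suggests a defect if wild type makes geminates.

6. Pass variants with wild-type geminate frequencies. Those giving only doubles and singles can form shells but have a disrupted interface.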